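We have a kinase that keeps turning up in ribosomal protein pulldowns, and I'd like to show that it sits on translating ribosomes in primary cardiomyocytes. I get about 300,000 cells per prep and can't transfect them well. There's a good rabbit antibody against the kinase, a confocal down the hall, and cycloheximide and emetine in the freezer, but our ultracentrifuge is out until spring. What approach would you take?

I'd use an in situ proximity ligation assay (PLA), pairing your rabbit antibody with a mouse antibody against a ribosomal protein, and test whether the signal falls when ribosomes run off. It needs no transfection or ultracentrifuge, and one prep covers about a dozen wells.

Plate 20,000 to 25,000 cells per well on laminin-coated chamber slides. Fix straight from the medium in 4% formaldehyde for 15 minutes, permeabilize in 0.2% Triton for 10 minutes, and titrate both antibodies by ordinary immunofluorescence first. Choose a ribosomal partner from your pulldowns if a good antibody exists.

Ribosomes are so abundant that bystanders also give dots, so the comparisons carry the argument:

- Compare untreated cells with cells given harringtonine, which is worth buying, at 2 µg/mL for 15 to 30 minutes. Losing dots after runoff supports association with elongating ribosomes.
- Add cycloheximide at 100 µg/mL five minutes before harringtonine in another well. Blocking runoff should prevent that loss. Run a matched well with cycloheximide alone to check that it keeps the untreated signal.
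- Confirm runoff in a sister well with a brief puromycin pulse and anti-puromycin staining.
- Include each primary alone, an unrelated cytosolic protein of similar abundance, and ideally a viral kinase knockdown.

Skip routine inhibitor pretreatment, since both of your drugs can alter kinase signaling. Emetine or long, high-dose cycloheximide can also cost you dots, because stalled ribosomes don't always keep their partners. If you need to stabilize ribosomes, try cycloheximide at 100 µg/mL for 15 minutes. Use far-red detection to reduce cardiomyocyte autofluorescence, and add phalloidin to identify myocytes by their striations. Collect z-stacks and count dots per cell area in 30 or more cells per condition across three preps.

PLA shows proximity within roughly 40 nm, so back it up biochemically. Pool preps, lyse with cycloheximide and 5 to 10 mM magnesium, immunoprecipitate the kinase, and measure 18S and 28S rRNA and an abundant mRNA by RT-qPCR, with IgG and runoff controls. This is also your fallback if the antibody fails in fixed cells.

If runoff changes nothing, the kinase may bind ribosomes regardless of their activity, which a polysome gradient can resolve in spring.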